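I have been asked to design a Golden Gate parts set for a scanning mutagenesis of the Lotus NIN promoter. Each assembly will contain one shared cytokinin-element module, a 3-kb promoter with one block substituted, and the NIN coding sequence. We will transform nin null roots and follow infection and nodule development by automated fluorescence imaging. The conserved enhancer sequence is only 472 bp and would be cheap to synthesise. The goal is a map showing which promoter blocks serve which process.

The shared module will shape my entire map. If it barely suffices, blocks needed for infection may also score as essential for organogenesis. Even with 1 kb, mutating the Cyclops-binding element eliminates nodules that a 5-kb region would support. I will therefore amplify the core with roughly 2.4 kb upstream and 2.2 kb downstream. That length is a working choice, since the minimum is unknown. Before assembling the series, I will check that the unmutated assembly approaches wild type for threads and nodules separately, and that our imaging also counts nodules without bacterial fluorescence.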